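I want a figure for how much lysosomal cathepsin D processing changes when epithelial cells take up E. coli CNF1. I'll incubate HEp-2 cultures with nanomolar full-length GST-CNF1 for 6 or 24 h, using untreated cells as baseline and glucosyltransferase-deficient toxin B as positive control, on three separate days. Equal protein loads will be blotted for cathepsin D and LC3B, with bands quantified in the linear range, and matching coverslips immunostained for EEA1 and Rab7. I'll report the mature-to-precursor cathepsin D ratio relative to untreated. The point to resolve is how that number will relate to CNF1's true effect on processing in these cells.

The ratio should be a fair estimate of CNF1's effect on steady-state cathepsin D processing at this dose and these times, within the scatter of three experiments. A value below one indicates reduced maturation, and a value near one indicates little change.

A false negative would require the fusion to be inactive or excluded from cells. That is unlikely, because GST-CNF1 ordinarily retains activity, HEp-2 cells readily endocytose CNF1, and nanomolar doses are ample. The coverslips will also reveal intoxication as enlarged, flattened, often multinucleated cells by 24 h. Linear-range quantification keeps the ratio proportional, so I'll report the fold change and its spread for each time point.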